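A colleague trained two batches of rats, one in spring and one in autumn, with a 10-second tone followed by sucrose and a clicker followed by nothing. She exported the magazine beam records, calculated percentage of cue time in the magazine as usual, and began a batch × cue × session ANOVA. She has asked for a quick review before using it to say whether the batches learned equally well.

These records come from rats that anticipate food in different ways. Under identical training, some settle in the magazine, some dart in and out, and some just get there faster. The mixture can change between batches and across days, so her ANOVA could mistake a batch of frequent visitors for poor learners.

She should recover entries and reversed latency (10 seconds minus time to first entry) alongside time for every trial, assigning zeros when nothing happens and treating rats already inside consistently. The essential step is to let each rat supply its own weighting. She should z-score its three columns across both cues and all sessions together, then run an unlabeled principal component analysis on that rat alone. First component scores, signed so that approach is positive and averaged by cue and session, go into her ANOVA.

All three raw analyses belong beside it. A batch × cue interaction confined to raw measures suggests differing styles. The composite has been evaluated in only one laboratory and may leave some batch differences, so she should inspect individual curves too.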